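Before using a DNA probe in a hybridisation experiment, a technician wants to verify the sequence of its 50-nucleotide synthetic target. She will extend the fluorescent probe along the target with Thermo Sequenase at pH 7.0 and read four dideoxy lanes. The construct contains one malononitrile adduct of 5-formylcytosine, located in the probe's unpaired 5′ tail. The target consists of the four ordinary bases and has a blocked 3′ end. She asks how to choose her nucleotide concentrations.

Start with how a band forms. A labelled strand grows until it takes up a terminator, stalls or reaches the template's end. A readable ladder needs termination to dominate over stalling.

When this adduct lies in the stretch being copied, Thermo Sequenase at pH 7.0 inserts A or G opposite it and pauses after A. That situation calls for less dATP and more dGTP. Here the adduct is in the primer's tail, behind the growing end, and the blocked target cannot extend across it. Nothing is inserted opposite the adduct, so an ordinary balanced mix is appropriate.

At a normal template base, the matching dNTP competes with its dideoxy form. If r is the ddNTP:dNTP concentration ratio and k is their relative incorporation efficiency, the chance of termination is p = kr/(1 + kr).

To end at the nth occurrence of that base, a strand must pass all the earlier ones. Its expected share of the product is therefore p(1 − p)^(n − 1). A large p exhausts the strands early, while a tiny p sends nearly all of them to full length. With roughly eight occurrences of each base beyond the primer, a p of several percent leaves signal throughout. This enzyme accepts dideoxynucleotides readily, so an r of a few percent is a reasonable start. The dATP:dGTP ratio appears nowhere in these expressions.

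She can proceed in the usual way.

1. Anneal the probe to a slight excess of target and divide it among five tubes.
2. Supply all four dNTPs equally, for example at 75 µM.
3. Add a different ddNTP to each of four tubes, starting around 2 to 3 µM, and reserve the last as a background control.
4. Add enzyme, extend under her normal conditions and run a denaturing gel.
5. Read from the shortest band upwards, then take the reverse complement to obtain the copied part of the target.
6. Reduce the terminator in any lane that fades early, or increase it if nearly everything runs to full length and the ladder is faint.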